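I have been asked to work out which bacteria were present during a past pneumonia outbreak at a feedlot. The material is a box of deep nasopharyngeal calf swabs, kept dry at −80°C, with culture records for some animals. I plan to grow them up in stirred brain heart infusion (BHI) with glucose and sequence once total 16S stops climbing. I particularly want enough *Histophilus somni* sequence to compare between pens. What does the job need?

My stopping rule needs changing. With this swab type and broth, total 16S flattens at 10 h, but *H. somni* DNA goes on rising in at least some culture-positive swabs. Around its 14 h peak, typical coverage is three or more times as deep, and my pen comparison needs that depth. Its usual need for CO₂ and supplements in pure culture is no reason to change broths.

I'll thaw each swab briefly, put the head in 14 mL BHI with 1% glucose, and stir hard at 35°C under an air-permeable seal.

Years in the freezer could move the peak, so four known positives and one negative go first. I'll pellet 1 mL at 0, 8, 10, 12, 14 and 16 h and measure *H. somni* copies per mL by species-specific qPCR. Each positive gets its own curve, since averaging with negatives can bury the rise. If none exceeds its starting level, I can't trust negatives from this broth.

I'm booking the main harvest for 14 h and will move it only if those curves peak elsewhere.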